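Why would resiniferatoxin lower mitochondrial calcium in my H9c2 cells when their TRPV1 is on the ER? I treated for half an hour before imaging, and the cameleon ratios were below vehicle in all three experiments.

Most likely you are seeing the aftermath of ER calcium release. Opening TRPV1 can raise mitochondrial calcium slightly at first, but half an hour is long enough for the supply to dwindle while mitochondria keep exporting it. I would consider these causes, in order:

1. The ER is partly depleted. Resting mitochondrial calcium depends on continual transfer from the ER, so a sustained leak can leave it below baseline. Check with an ER sensor, or compare Fura-2 responses to 2 µM ionomycin in calcium-free buffer. If stores are low, shorten the exposure or reduce the dose.

2. ER-mitochondria coupling has weakened. Prolonged TRPV1 activation can reduce these contacts in H9c2 cells. Suspect this if 100 µM ATP gives a normal cytosolic peak but a smaller mitochondrial one, and follow up with an IP3R-VDAC proximity ligation assay.

3. The mitochondria have depolarized, reducing the driving force for uptake. Check with 10 to 20 nM TMRM, finishing with FCCP as a control, and lower the resiniferatoxin dose if potential has fallen.

4. The matrix has acidified, which dims the cameleon's YFP and mimics lower calcium. Excite YFP directly, since that signal should be largely independent of calcium. If it falls, check with mito-SypHer before trusting the ratio.

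The quickest test is to record through the addition. Use the more sensitive mito-R-GECO1 for this, with a pH control, because a cameleon such as 4mtD3cpv can report ATP responses yet miss the small rise from a slow leak. ER-resident TRPV1 may need about 10 µM resiniferatoxin, so titrate against an ER sensor.

Take a two-minute baseline, image every two to three seconds for five minutes, then every 30 seconds to the half-hour to limit bleaching. Run matched vehicle and a dish pretreated with a TRPV1 antagonist, such as 10 µM iodoresiniferatoxin. Test the antagonist alone too, since it can lower the mitochondrial signal. A rise followed by an undershoot, both blocked by the antagonist, would fit the first two explanations. A fall that survives the antagonist, and exceeds that with antagonist alone, suggests an off-target effect, which TRPV1 knockdown can confirm.

Keep the cameleon for comparing resting levels, and finish each run with ionomycin in EGTA and then high calcium. Resting ratios can sit near the sensor's floor, and this shows how large your decrease really is.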